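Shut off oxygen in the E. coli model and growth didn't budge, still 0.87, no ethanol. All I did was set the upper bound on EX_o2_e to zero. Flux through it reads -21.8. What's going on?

You closed the wrong bound. Exchange fluxes are negative for uptake and positive for secretion, so an upper bound of zero only stops the model from releasing oxygen. The -21.8 means it's still consuming 21.8 mmol/gDW/h, and you need to set the lower bound to zero.

1. In COBRApy, run `model.reactions.EX_o2_e.lower_bound = 0`. In the MATLAB COBRA Toolbox, use `model = changeRxnBounds(model, 'EX_o2_e', 0, 'l');`. You can put the upper bound back to 1000.

2. Solve again with `solution = model.optimize()` and look at `model.summary()`, since an existing solution object won't update itself.

3. Check the result. Your numbers match the E. coli core model with glucose uptake at 10 mmol/gDW/h, so growth should fall to about 0.21/h, with oxygen flux at zero. Ethanol and acetate should each come out at a little over 8 mmol/gDW/h, and formate at about 18.

If you still get 0.87, print `model.reactions.EX_o2_e.bounds` just before solving. Reloading the model or assigning an aerobic `model.medium` after your edit will reopen oxygen. If the problem becomes infeasible, check that glucose still has a lower bound of -10 and that you haven't left a minimum on growth.

For switching between conditions, put the bound change and the solve inside a `with model:` block, which restores the original bounds when it ends. The `model.medium` dictionary uses the opposite sign convention, listing uptake limits as positive numbers, so watch for that if you use both methods.

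If you plan to compare with real cultures, use your measured anaerobic glucose uptake. E. coli consumes glucose considerably faster without oxygen, often around 15 to 20 mmol/gDW/h, so leaving the limit at 10 will underpredict growth. ATP maintenance costs fitted in air can also be too high for fast fermentative growth. That isn't always so, so check against your measured growth and product rates, and refit both the growth-associated and non-growth terms to anaerobic data if the model still falls short.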